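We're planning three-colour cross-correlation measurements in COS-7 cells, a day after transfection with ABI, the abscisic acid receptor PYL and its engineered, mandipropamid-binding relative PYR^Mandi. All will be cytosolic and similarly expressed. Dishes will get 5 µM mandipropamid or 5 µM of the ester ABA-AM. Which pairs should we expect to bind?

Your design includes a protein that's nominally deaf to one input, and gives that input generously. Small leftover activities show up under such conditions. Think of light-controlled RNA editors, whose overexpressed enzyme edits even in darkness, without being recruited.

Your "dark" sample is PYR^Mandi with ABA-AM. Expect it to read above zero, which you could mistake for optical bleed-through and subtract away.

ABA-AM at 5 µM gives strong PYL–ABI binding and weak but real PYR^Mandi–ABI binding, probably because the mutated pocket retains some affinity. Mandipropamid detectably engages only PYR^Mandi. Take your zero from unlinked fluorophores measured that day. For selective binding, titrate ABA-AM to about 200 nM, where the leak drops below 10%, and confirm that PYL still binds enough ABI.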